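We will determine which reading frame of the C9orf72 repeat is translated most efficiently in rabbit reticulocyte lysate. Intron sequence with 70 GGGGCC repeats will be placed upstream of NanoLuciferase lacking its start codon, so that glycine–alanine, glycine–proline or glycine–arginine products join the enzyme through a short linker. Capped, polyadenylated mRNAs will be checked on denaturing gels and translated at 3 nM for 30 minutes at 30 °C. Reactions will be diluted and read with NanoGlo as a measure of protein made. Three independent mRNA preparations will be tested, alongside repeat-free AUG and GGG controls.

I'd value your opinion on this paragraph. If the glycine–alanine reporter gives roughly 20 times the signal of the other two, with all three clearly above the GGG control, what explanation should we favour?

The three reporters carry different polypeptides on the luciferase, so comparing their light output assumes that each fusion is about equally bright per molecule. Seventy glycine–alanine, glycine–proline or glycine–arginine units have very different properties, and the repeat-free AUG and GGG controls do not measure their effects on the enzyme.

For this to explain a 20-fold gap, however, both the glycine–proline and glycine–arginine fusions would have to lose about 95% of their activity relative to the glycine–alanine fusion. That is a lot to ask. NanoLuciferase is a small, stable enzyme that generally tolerates N-terminal fusions, and here a linker separates it from the repeat. Two chemically dissimilar tails, one uncharged and one strongly basic, would need to cripple it to a similar degree. Glycine–alanine is also the most aggregation-prone of the three, so any loss through aggregation would tend to shrink its lead. Differences of perhaps two- or threefold are conceivable, but they would leave the ranking intact.

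There is also a good reason to expect this ranking. The intron contains a near-cognate CUG codon in a favourable Kozak context just upstream of the repeat, in the glycine–alanine frame. Ribosomes scanning from the cap can initiate there, whereas the other frames depend on less favourable initiation or on frameshifting. Equal mRNA input, gel checks and three independent preparations make RNA quality an unlikely explanation, and signals above the GGG control support low-level translation in the other two frames.

You should favour more efficient translation of the glycine–alanine frame, most likely through better initiation. Report it as roughly 20-fold higher reporter output in reticulocyte lysate, with the glycine–proline and glycine–arginine frames translated detectably but much less efficiently.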